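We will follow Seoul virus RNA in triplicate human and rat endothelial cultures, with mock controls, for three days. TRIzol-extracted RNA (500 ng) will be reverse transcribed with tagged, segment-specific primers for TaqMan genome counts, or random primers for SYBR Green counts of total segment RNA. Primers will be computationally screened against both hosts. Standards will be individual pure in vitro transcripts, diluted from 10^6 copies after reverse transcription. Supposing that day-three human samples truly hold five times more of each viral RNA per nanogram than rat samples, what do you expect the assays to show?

The first thing I would consider is that your standards are pure transcripts, whereas the viral targets are reverse transcribed among 500 ng of cellular RNA. Diluting the standards afterwards also means that the curve tests PCR linearity but not reverse transcription at low input. Absolute counts could therefore be off, perhaps severalfold, and differently for tagged and random priming. However, both species contribute the same RNA mass and the same target sequence, so that bias should largely cancel. Erasing your difference would require a fivefold species difference in conversion, which is implausible with comparably clean extracts.

Host-derived products or primer dimers could also add SYBR signal, and computational screening doesn't entirely exclude them. They would need to approach the viral signal in the rat samples to compress the ratio much. For example, a shared background equal to that signal would turn fivefold into threefold. That could matter just after infection, but is unlikely in productively infected cultures on day three, and your mocks and melt curves should reveal it.

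I expect both assays to show roughly five times more of each viral RNA in the human samples, with amplification about 2.3 cycles earlier at near-perfect efficiency. The comparison between species within each assay should hold. I would be more cautious with absolute copy numbers, and would not subtract genome counts from total counts to estimate positive-strand RNA, because the two priming methods need not have the same yield.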